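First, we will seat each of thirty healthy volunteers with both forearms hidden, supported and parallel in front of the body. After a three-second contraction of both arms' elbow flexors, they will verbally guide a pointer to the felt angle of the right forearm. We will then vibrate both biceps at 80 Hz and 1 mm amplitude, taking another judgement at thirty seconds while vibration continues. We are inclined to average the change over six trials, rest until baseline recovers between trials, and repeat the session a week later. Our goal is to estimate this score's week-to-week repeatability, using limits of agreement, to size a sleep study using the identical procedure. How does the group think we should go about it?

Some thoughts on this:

Vibration at 80 Hz drives biceps spindle afferents, which signal a lengthening muscle, so the elbow should tend to feel more extended. Could vibrating both arms cancel that? It could in a matching task, where one arm reports on the other and a shared error disappears. Here the indicator is an external pointer guided by voice. The left arm may still influence the judgement somewhat, and pointing may yield a modest shift, but both features belong to the score that the sleep study will use. Its repeatability can be measured whatever its average size.

Does the contraction really put the muscles in the same state each time? Only approximately. It takes up slack in the flexor spindles, but effort will vary, and some volunteers will develop a reflex contraction during vibration. Each trial has its own baseline, however, and averaging six cuts independent noise to about forty percent of its single-trial size. Whatever remains is variation that the limits of agreement ought to include.

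What if recovery is incomplete even when the baseline looks normal? A little adaptation could accumulate and shrink the later responses. With the same trial count and rest rule, that should affect both sessions similarly and largely subtract out. Any general familiarisation between weeks would appear as a mean difference, which the analysis already estimates.

Are thirty people enough, then? The standard deviation of the paired differences has a relative standard error of about one over the square root of 58, or thirteen percent. Required sample size scales with variance, so that becomes roughly a quarter in the eventual calculation. This is ordinary precision for a planning study, and the spread of those differences is the quantity needed to size a repeated-measures comparison.

I am fairly confident that this design will answer the question, because it samples the same sources of measurement variation that the sleep study will face. I would go ahead as planned.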